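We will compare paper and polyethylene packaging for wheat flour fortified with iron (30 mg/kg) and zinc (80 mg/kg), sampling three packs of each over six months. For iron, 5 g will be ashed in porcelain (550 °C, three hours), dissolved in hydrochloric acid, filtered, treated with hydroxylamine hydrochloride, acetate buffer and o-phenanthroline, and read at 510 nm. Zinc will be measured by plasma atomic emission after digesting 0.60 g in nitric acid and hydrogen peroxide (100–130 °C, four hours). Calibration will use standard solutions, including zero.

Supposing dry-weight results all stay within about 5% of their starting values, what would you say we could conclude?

Both methods destroy the flour matrix and measure the total element. Iron and zinc cannot decompose or evaporate during storage, and dry flour offers little route for transfer into either packaging. Moisture exchange could shift concentrations by several percent, particularly in paper, but reporting on dry weight removes that effect.

Contamination or incomplete recovery could bias the results, since solution standards do not pass through ashing or digestion. However, each portion contains roughly 150 µg of added iron or 48 µg of added zinc, well above ordinary reagent blanks. To conceal a real loss, the bias would also have to grow in step with it, which is unlikely.

The main limit concerns chemical form. Ashing followed by hydroxylamine reduction erases the original oxidation state, so even extensive oxidation of a ferrous fortificant would leave the iron result unchanged.

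The supported conclusion is that total iron and zinc were retained for six months in both packages under the conditions tested, with no packaging effect evident at a resolution of about 5%. That is the expected result. It does not establish equal bioavailability or flour quality, so choosing between the packages would rest on moisture uptake, rancidity, pest resistance and cost.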